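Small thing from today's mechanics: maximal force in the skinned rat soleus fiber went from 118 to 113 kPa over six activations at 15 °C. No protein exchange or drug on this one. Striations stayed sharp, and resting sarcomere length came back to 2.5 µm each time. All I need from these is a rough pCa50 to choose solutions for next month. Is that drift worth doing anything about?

No, that drift is fine. Going from 118 to 113 kPa is a loss of about 4% over six activations, or less than 1% each, which is normal for a healthy skinned soleus fiber at 15 °C. People commonly discard a fiber once maximal force has fallen by 10 to 20%, and your sharp striations and reproducible resting sarcomere length say this one held up well.

For a rough pCa50, you can use the data as they are. With a typical soleus Hill coefficient of 2 to 4, even a full 4% error in the normalization moves the midpoint by only about 0.01 to 0.02 pCa units, which won't change your choice of solutions. If you want to tidy it up at no cost, divide each submaximal force by the average of the maximal contractions on either side, after subtracting resting force.

For next month, I would do the following:

- Put one solution at your estimated pCa50 and others about 0.15, 0.3 and 0.5 units to either side. That covers the steep part of the curve and leaves room for differences between fibers.
- Include pCa 9 and pCa 4.5 for the baseline and maximum, and repeat the maximum at the end of each series.
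- Mix the intermediate solutions from one batch each of relaxing and activating stock, and freeze enough aliquots for the whole study.
- Keep sarcomere length and temperature the same as today, and set the pH at 15 °C. In EGTA buffers, an error of 0.05 pH units shifts free calcium by about 0.1 pCa units, far more than your drift does.

If this is your only fiber so far, center the series on it and adjust after the first couple of runs. Rat soleus contains a minority of fast fibers, so an occasional one may give a steeper curve at somewhat higher calcium.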